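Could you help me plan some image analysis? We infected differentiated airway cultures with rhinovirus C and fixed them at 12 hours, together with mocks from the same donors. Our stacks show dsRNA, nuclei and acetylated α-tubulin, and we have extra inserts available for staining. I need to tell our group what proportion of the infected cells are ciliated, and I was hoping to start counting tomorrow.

A quick tuft count would probably label some ciliated cells non-ciliated, because infection can disperse their apical tubulin by 12 hours while the lineage marker FOXJ1 remains.

Add FOXJ1 to your panel on the extra inserts. Count dsRNA-positive cells with FOXJ1-positive nuclei as ciliated, tufted or not, and record cilia separately. Divide ciliated infected cells by all scorable infected cells for each donor.

Reports from other labs are mixed, so confirm that this applies to your cultures: FOXJ1-positive cells should lack tufts more often when infected than in your mocks.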